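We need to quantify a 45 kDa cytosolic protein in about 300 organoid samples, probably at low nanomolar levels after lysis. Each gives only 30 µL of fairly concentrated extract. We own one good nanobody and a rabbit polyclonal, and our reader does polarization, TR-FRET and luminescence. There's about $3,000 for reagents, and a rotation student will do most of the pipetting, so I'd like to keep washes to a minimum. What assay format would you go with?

I'd use a TR-FRET sandwich, with a terbium donor on the nanobody and an acceptor on the polyclonal. It needs no washes, usually handles low nanomolar targets, and rejects most extract autofluorescence. Polarization would struggle with that background and the modest size change on binding.

- Label the nanobody with an amine-reactive terbium chelate or cryptate, and the polyclonal with a compatible acceptor such as Alexa Fluor 647. The polyclonal should ideally be affinity purified, and both must be free of Tris and BSA for labeling.

- Use white, low-volume 384-well plates with 5 µL extract and 15 µL of premixed detection reagents. Duplicates then leave enough for a protein assay and a repeat.

- Start near 1 nM nanobody and 10 nM polyclonal, and cross-titrate in buffer containing 0.1% BSA and 0.05% Tween 20. Incubate for one to three hours, then read the acceptor to donor ratio with a delay of about 60 µs.

- Put recombinant standards, roughly 0.03 to 30 nM, on every plate, ideally in knockout or depleted extract. Include a pooled sample to track plate differences.

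Before touching the real samples, test pooled spare extract for spike recovery of 80 to 120% and proportional dilution. This catches matrix interference and the hook effect, where excess target reads falsely low. The main risk is that the antibodies compete, especially if the polyclonal was raised against a peptide, so check pairing before buying in bulk.

The budget should cover labeling, plates and a standard, but get quotes and hold back about a third. If the polyclonal is crude serum or contains carrier, a labeled anti-rabbit secondary avoids conjugating it. If TR-FRET lacks sensitivity, use a chemiluminescent ELISA with biotinylated nanobody for capture, which costs you washes but tolerates difficult extracts better.

For the student, array the extracts in 96-well plates beforehand, so the whole study becomes multichannel transfers into two or three assay plates.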